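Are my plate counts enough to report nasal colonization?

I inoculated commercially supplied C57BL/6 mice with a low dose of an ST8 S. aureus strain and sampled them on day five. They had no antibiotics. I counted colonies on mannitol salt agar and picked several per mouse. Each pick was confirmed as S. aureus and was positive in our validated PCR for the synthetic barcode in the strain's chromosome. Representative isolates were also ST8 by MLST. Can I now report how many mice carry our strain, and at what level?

Yes, you can. The barcode PCR ties the colonies you tested to the strain you administered.

Attribution becomes a problem when it rests on species identification and MLST alone. Mice from commercial breeders can have resident S. aureus, including ST8, and may continue to yield that resident after an unsuccessful inoculation. In that situation you would need baseline cultures from the shipment and a more discriminating comparison, such as spa typing or genome sequencing. A natural resident would not contain your synthetic barcode, however, and every colony you picked does. Sequencing spa would add nothing to that identification.

Divide the number of mice with barcode-positive colonies by the number inoculated, and give a binomial confidence interval, allowing for cage clustering if they were housed in groups. Convert the S. aureus counts to CFU per sample using your dilution and plated volume. Since all picks matched, the estimated inoculum burden equals that total. In the methods, state the detection limit, the number of colonies tested per mouse, and how the PCR was validated.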